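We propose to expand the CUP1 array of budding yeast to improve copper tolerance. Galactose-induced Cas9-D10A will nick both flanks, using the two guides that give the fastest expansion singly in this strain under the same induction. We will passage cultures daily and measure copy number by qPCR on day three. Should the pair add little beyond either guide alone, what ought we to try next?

Most reviewers would ask whether the nickase is induced properly, but each guide already works singly under these conditions. My concern is that both inputs are at their maximum, with nothing milder for comparison. Many processes are most productive at intermediate intensity, because further forcing encourages competing outcomes. In tooth enamel repair, a very concentrated mineral solution leaves disordered deposits where a slower medium lets a coating guide aligned crystals, probably because spontaneous precipitation swamps the guided growth.

Here the forcing is nicking, and the ordered product is a longer array. The proposal is likely to overestimate the pair's gain, and answering a shortfall with still better guides could waste months. Simultaneous breaks may prevent productive repair, although that is unproven.

The fallback should be to weaken one side. In this yeast, two strong nicks can deliver less than their sum, whereas a strong nick with a moderate or weak partner can deliver considerably more. Retain the best guide, and start opposite it with one having a third to half of its solo rate at that locus. Include a nearly inactive partner too. Run singles, pairs and a no-guide control in triplicate for three days, and choose the pair that adds most copies per generation.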